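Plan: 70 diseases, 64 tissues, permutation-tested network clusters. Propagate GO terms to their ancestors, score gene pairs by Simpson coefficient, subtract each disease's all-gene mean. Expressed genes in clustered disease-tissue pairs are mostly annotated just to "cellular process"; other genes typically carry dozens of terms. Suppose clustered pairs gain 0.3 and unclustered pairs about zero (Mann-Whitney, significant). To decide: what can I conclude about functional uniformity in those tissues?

The Simpson coefficient divides the number of shared terms by the size of the smaller set, so it saturates at 1 whenever one set lies inside the other. After propagation, a gene annotated only to "cellular process" carries that term and perhaps the root. Nearly every richly annotated gene inherits both. The sparse gene therefore scores 1 against other sparse genes and against almost everything else, whatever its real function.

A rough calculation shows whether this is large enough. Suppose pairs of richly annotated genes average 0.4. If 80% of a clustered set is sparsely annotated, about 96% of its pairs include a sparse gene, giving a mean near 0.98. If a quarter of the disease's full list is sparse, about 44% of pairs saturate, giving a baseline near 0.66. The gain is about 0.3 without any shared biology.

Subtracting the disease mean cannot remove this, because the subset and its baseline differ in annotation depth. The permutation test concerns connectivity, and the Mann-Whitney test confirms only that the scores differ.

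No conclusion about greater functional uniformity follows. The gain most likely reflects shallow annotation saturating the coefficient. The comparison should be repeated with uninformative terms removed, using an information-content measure such as Resnik similarity and random sets matched for annotation depth. Switching to Jaccard alone would not suffice, since two identically sparse genes still score 1. If few informative genes remain, GO cannot establish whether these clusters are functionally uniform.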